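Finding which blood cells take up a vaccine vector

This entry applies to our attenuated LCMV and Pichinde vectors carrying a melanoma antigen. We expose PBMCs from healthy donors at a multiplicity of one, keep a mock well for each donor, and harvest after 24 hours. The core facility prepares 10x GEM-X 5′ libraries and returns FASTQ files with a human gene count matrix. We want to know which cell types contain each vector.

Standard oligo-dT priming captures these vectors' RNAs even though they lack poly(A) tails.

1. Keep the existing libraries, because custom primers are normally unnecessary.
2. Add NP, GP, L, Z and antigen coding sequences as annotated genes and realign everything, because a human-only reference leaves vector reads uncounted.
3. Divide cells with any vector count by total cells, per donor and type, to map tropism. Expect roughly a third of monocytes.
4. Inspect mocks for false calls, and exposed lymphocytes and empty droplets for ambient RNA. Raise the threshold if background is appreciable.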